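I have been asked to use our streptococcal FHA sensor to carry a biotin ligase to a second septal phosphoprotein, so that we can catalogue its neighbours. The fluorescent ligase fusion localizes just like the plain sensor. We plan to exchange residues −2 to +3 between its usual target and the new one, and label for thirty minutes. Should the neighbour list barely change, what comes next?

Most people would fear that the bulky enzyme obstructs the domain, but the fusion's normal localization argues against that.

The weaker assumption is that a few residues work as a portable address. A binder can keep returning to its old partner after such an address is moved, probably because it also touches another surface there, or finds more usable sites there.

My ligase could thus remain on the original protein. I might read an unchanged list as evidence that the two proteins share neighbours, when I had sampled the same one twice.

Swapping motifs may neither free an FHA domain from its target nor attach it elsewhere. I will first replace the old phosphothreonine with alanine, without assuming that another substrate will take over. Next I will model both complete proteins with the domain and test any target-specific outside contact by mutating each side and both together. If that contact holds up, I can transfer its surface along with the motif. I can also screen other domains, though if all favour the old protein, its phosphosite may just be the most available. Neither route is proven. Before labelling again, I will require a signal that depends on the kinase and the new threonine.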